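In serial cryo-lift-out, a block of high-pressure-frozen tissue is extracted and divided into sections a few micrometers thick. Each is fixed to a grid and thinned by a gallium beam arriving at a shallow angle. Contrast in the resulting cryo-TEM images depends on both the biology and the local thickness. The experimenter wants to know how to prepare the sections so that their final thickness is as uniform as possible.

Cap the top with organometallic platinum, polish the leading face through it, and then coat that face. This order follows from tracing the thickness variations backward.

Streaks form when the thinning beam passes through an uneven protective layer, so the platinum on the face must be continuous. A rough face yields gaps even under perpendicular deposition, so it must be polished beforehand. The polishing beam, however, has its own entry surface, which is the freshly cut top. If that is bare, its irregularities can propagate downward as grooves, even at low current. Protection must therefore begin at the top.

For 5 µm sections, start with a 20-second deposition while the grid faces the injector. Turn the grid to face the beam and polish at 30 kV and 1 nA. Deposit for another 60 seconds at the roughly 10° milling angle before thinning.

This mechanism is inferred, and laboratories do not all obtain the same improvement. Verify on a trial section that the cap persists, the polished face is smooth, and the platinum band appears void-free by cryo-TEM.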